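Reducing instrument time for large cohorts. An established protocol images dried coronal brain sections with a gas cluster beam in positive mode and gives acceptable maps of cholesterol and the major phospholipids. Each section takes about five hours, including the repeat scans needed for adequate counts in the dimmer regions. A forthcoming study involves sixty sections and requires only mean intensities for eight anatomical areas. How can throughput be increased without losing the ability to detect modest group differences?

Stop imaging whole sections and acquire two or three small fields in each area, positioned from an optical scan. Regional means depend on summed counts, so coarse pixels are fine and most repeat scans can go. Aim for a few thousand counts per key peak per area, giving about 2% counting error, usually well below variation between animals.

Test this first by subsampling existing data, keeping the smallest acquisition that preserves the means and their spread. Under an hour per section is a reasonable target. If the areas are patchy, use one fast, coarse scan instead. If grey matter cholesterol still sets the pace and you use argon or Ar/CO2, try water clusters if available, since they ionise it better. Compare counts per minute on spare tissue before switching.

Keep every animal, hold dose per unit area constant across groups, and queue mixed batches with a reference section. Match time under vacuum too, because cholesterol signals drift at room temperature.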